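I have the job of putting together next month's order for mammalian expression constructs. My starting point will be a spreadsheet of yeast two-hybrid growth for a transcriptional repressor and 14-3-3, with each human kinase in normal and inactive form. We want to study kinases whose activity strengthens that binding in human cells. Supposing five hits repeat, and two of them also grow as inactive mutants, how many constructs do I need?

I'm tempted to skip those two, but that reasoning would lose PAK5. Its inactive mutant works in yeast with estrogen receptor α and 14-3-3β, whereas raising receptor phosphorylation and pull-down by overexpression in HEK293 cells takes the active enzyme. I can't assume our repressor follows suit, so both stay unresolved.

I could sort them in mammalian cells, using matched active and inactive kinase plus an empty vector. I'd measure phosphoprotein over total stain on immunoprecipitated repressor and, separately, its pull-down by recombinant 14-3-3. That takes both versions of all five, so I'll order ten kinase constructs.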